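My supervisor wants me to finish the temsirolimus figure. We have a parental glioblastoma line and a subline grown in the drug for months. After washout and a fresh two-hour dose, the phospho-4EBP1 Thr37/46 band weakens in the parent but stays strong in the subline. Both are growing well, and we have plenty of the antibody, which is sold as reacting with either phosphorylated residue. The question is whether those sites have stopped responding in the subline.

That strong band cannot settle it, because a molecule going from two phosphates to one remains visible. Roughly, band fold change = f × single fold change + (1 − f) × double fold change, where f is the single form's share of baseline signal. If f were a third, doubling the single form would exactly conceal a halving of the double. Above all, I must measure them apart. For each line, I will do the following.

1. I will check that trypsin keeps both sites together and spares the epitope, then list expected masses, including missed cleavages, at 79.97 Da extra per phosphate.
2. I will grow SILAC cultures, give light cells vehicle and heavy cells temsirolimus, and combine equal amounts of protein.
3. I will denature, reduce, alkylate and digest 200 µg, then desalt on C18.
4. I will incubate the peptides overnight at 4°C with our antibody covalently attached to magnetic beads. Separate beads will capture an unmodified 4EBP1 peptide.
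5. I will wash with PBS, 10 mM ammonium bicarbonate and water, starting with buffered 1 M KCl if background is troublesome.
6. I will elute into small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, confirm identities in reflector mode, and quantify in linear mode.
7. I will match partners using Lys8/Arg10 spacing, which is 8 Da per lysine plus 10 Da per arginine.
8. I will divide each form's heavy/light ratio by the unmodified peptide's ratio and plot the two forms separately.

A label swap should invert the raw ratios, missed-cleavage versions should agree, and repeated captures will give me technical error. A phospho-S6K blot will check pathway inhibition.

If the subline's double form drops, it still responds. I cannot read occupancy from relative peak heights, since capture and ionisation may differ, and locating the single form's phosphate would take MS/MS.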